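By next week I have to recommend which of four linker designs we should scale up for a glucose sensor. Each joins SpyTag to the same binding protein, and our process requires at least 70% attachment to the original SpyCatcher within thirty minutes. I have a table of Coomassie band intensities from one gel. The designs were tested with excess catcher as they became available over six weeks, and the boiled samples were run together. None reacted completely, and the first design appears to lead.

The leader is also the oldest sample, which bothers me. Heating in SDS may not end this reaction permanently, possibly because some SpyCatcher refolds. Every tube held both partners, so the table could reflect waiting time as well as linker quality. Neither a good scan nor another boil can separate those contributions.

I can use these values only as upper bounds. A design clearly below 70% fails anyway, but one above it has not yet passed. Inflation of around twofold seems possible, which would easily change our choice. The support for that size is weak, and the effects of time and temperature are unknown, so I cannot just halve everything.

I will retest the remaining candidates this way.

1. I will prepare the gel first and schedule replicate reactions to reach thirty minutes together.
2. I will add SDS buffer, heat at 95 °C for five minutes, and run the gel without delay. This is the step that protects the decision.
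3. For each design, I will calculate 1 − U/U0 from its unshifted band, U, and its own equally loaded unreacted reference, U0.
4. I will recommend the best design that clears 70%, allowing for replicate variation, or report that none does.

Production may later need to bank samples. Adding a large excess of free SpyTag peptide before denaturation and freezing at −80 °C might help, but that is reasoning rather than an established fix. To check it, I would split an incomplete reaction and run one portion immediately and the others after the longest intended storage, with the usual thawing and warming. I would also denature each partner alone, mix them at working concentrations, and run that mixture fresh and identically stored. I would approve banking only if fresh and stored values matched within replicate variation and the mixture showed negligible conjugate.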